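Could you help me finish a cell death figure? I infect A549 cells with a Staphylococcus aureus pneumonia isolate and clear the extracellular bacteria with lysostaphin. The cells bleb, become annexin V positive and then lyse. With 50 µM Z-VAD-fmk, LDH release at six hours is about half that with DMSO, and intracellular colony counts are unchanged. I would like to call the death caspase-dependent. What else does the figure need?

It needs evidence that the drug acted on the host. Z-VAD-fmk also inhibits staphopain A, a secreted S. aureus cysteine protease that promotes apoptosis-like death of epithelial cells. This enzyme can account for most early lysis, so partial inhibition could plausibly give your result. Your counts would miss this because invasion, phagosomal escape and early replication do not need it. It also produces blebbing and annexin V staining.

1. Confirm that your isolate secretes staphopain A.
2. Titrate Z-VAD-fmk against the purified enzyme with a fluorogenic substrate, spanning 50 µM. Include vehicle, no-enzyme and E-64 controls.
3. Compare drug and DMSO in infections with matched wild-type, staphopain A-deficient and complemented strains. Subtract the corresponding uninfected readings, then calculate protection as 1 − (drug LDH / vehicle LDH). Protection that persists in the mutant implies another target, which could be caspases, cathepsins or calpains. Lost protection fits either direct staphopain inhibition or caspases acting downstream of it.
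4. Keep sampling until the mutant causes enough lysis to measure protection. Its killing is only delayed and may catch up by about ten hours.
5. Infect caspase knockout cells alongside parental cells, and image whether caspase activation precedes membrane rupture. The knockout tests your claim most directly, since late activation alone does not show causation.

Avoid two shortcuts. E-64d cannot settle the question because its active form also inhibits staphopain A. Adding protease to the medium will not work either, because this killing requires bacteria in the cytosol.

Direct inhibition is known from purified enzyme, and its importance inside cells is unknown. The drug-by-strain comparison and knockout are reasoned but unvalidated controls, and caspases may still contribute. For now, write: "Z-VAD-fmk roughly halved LDH release at six hours. As it inhibits both caspases and staphopain A, this does not establish caspase dependence."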